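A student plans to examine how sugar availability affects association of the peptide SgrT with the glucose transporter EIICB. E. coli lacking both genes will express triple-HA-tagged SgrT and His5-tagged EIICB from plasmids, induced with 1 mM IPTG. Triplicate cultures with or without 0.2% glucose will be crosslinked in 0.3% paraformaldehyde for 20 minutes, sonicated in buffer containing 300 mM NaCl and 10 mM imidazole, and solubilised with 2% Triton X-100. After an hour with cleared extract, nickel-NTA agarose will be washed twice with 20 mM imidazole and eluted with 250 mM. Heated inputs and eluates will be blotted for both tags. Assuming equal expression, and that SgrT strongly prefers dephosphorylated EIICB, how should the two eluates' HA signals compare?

The comparison depends on what glucose does to the transporter's phosphorylation. Without glucose, phosphate passes from PEP through the phosphotransferase system to EIICB and has no sugar to move on to, so the transporter stays mostly phosphorylated. During uptake, incoming glucose continually takes that phosphate, leaving much of the EIICB in the form SgrT prefers. Crosslinking intact cells should capture this difference before lysis disturbs it.

One concern is that overexpressed SgrT could reach the eluate by sticking to the resin, either directly or through crosslinks to other proteins. To hide the difference, that background would have to rival the specific recovery. This seems unlikely, since the HA tag has no histidines and the salt, Triton and imidazole all discourage weak binding. Background should also be similar in both conditions, so it would reduce the contrast without reversing it. A culture expressing SgrT without His-tagged EIICB would show its size.

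Another is that phosphorylation could shift during handling, for example if the glucose ran out before fixation. However, 0.2% is about 11 mM, which should last through ordinary exponential growth, provided the student adds the fixative without first washing the sugar away. Any association arising after lysis would be largely uncrosslinked and would have to survive dilution, detergent and washing, so it is unlikely to equalise the samples.

I would expect a clearly stronger HA signal in the eluate from the glucose culture, and a faint signal without glucose, reflecting residual dephosphorylated transporter and some background. The HA inputs and eluted His signals should be similar between conditions. Sufficient heating reverses most formaldehyde crosslinks, so the student should find the HA band mainly at the size of tagged SgrT and compare it relative to the EIICB recovered.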